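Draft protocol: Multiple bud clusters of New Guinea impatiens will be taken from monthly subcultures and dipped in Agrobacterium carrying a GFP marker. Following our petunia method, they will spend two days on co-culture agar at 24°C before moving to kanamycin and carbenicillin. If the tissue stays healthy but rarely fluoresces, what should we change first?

Comments: An unfamiliar tissue gets one chance here, on another plant's schedule. Such schedules exclude whatever is capable but late. In mouse marrow cultures, one kind of progenitor looks barren at the standard one-week harvest but yields dendritic immune cells in the third week, probably because its development has more stages.

Your two days could similarly make a usable plant appear resistant to transformation. Bud clusters of the related Impatiens walleriana give little or nothing after two or three days, and transform well after six or seven, for no known reason. That is only grounds for suspicion in your species, since some plants do best at three. Test duration first.

1. Replace the agar with filter paper holding 40 µL of inoculation medium per 100 mm dish. This restrains the bacteria for up to ten days on I. walleriana.
2. Co-culture for three, five, six, seven and nine days, with four dishes of ten clusters each.
3. Score GFP at one fixed time after inoculation, noting browning and overgrowth. If time is limiting, longer treatments should do better.
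4. Repeat, and adopt the shortest duration giving near-maximal expression and healthy regeneration.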